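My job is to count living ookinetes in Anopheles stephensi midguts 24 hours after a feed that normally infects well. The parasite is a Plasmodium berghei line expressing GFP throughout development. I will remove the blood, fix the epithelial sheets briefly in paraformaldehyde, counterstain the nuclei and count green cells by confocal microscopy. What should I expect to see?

Treating a specimen before looking for something in it makes me ask whether the target will remain recognisable. In lipid-binding assays, coating the membrane with blocking protein first can erase real binding, possibly by covering the lipids.

That sort of loss requires a probe that must find and fit a site. It is the danger with Plasmodium falciparum and the anti-Pfs25 antibody 32F71, which apparently fails after paraformaldehyde, probably because its epitope changes. Heavily infected guts then look just like uninfected controls.

My parasites, however, make their own label. Nothing has to bind them, and GFP remains fluorescent after ordinary brief paraformaldehyde fixation. I expect green, elongated ookinetes among the epithelial cells, in numbers that vary from gut to gut. I will fix, wash, mount and count the sheets as planned.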